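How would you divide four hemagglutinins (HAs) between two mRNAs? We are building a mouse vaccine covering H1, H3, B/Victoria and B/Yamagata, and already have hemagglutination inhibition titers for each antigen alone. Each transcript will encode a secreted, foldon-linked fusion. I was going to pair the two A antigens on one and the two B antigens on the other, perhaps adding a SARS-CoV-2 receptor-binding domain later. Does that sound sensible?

Give each B HA the first position on its own chain, immediately after the signal peptide, and follow it with an A HA. For example, use Victoria–H3 and Yamagata–H1. Attach the receptor-binding domain at a C-terminus when you need it.

Your pairing forces one B HA to come second, where it may elicit poor titers however well it works alone. Extra foldons and longer spacers are no dependable rescue. Influenza A HAs cope better downstream.

Once the order is settled, connect complete ectodomains through a foldon with glycine-rich linkers on either side, defaulting to a long one after it. Repeating the foldon is fine.

Look for full-length protein in culture supernatant, then immunize alongside a mixture of individually encoded HAs. Assay all four strains, since losses can spread beyond one junction. Report 2^d with a confidence interval, where d is the mean log2 titer for the fusions minus that for the mixture. Keep that control, because the position effect is established for only one Victoria strain. Any antigen that loses potency can move to its own mRNA.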